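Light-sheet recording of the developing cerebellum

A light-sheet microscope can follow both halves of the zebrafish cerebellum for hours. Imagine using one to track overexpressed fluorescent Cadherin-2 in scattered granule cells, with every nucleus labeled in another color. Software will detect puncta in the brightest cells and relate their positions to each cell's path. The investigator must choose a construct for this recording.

Use Cadherin-2 with EC2–EC4 deleted and mCherry replacing its tail, and make both changes because neither is established as sufficient alone. This reporter permits migration in bright granule cells and still associates with tagged full-length cadherin. An ectodomain-deleted construct that retains the tail blocks chain migration when strongly expressed, however gentle the illumination. Use the nuclear tracks to compare bright cells with their non-expressing neighbors for departure, travel in chains and direction, since speed alone can conceal disruption. Accept the puncta measurements only when the two groups agree.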